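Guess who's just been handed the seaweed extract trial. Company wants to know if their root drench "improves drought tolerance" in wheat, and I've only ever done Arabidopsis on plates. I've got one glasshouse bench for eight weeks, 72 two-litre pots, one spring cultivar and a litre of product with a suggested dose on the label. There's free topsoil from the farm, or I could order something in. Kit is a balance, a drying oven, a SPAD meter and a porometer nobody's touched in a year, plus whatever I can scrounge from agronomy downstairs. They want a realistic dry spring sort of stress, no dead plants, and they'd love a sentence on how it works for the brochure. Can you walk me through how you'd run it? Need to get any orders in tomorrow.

I'd compare zero, label and double doses, watered and droughted, in 12 randomised blocks.

1. Order 180 litres of John Innes No. 2 for uniformity, plus controlled-release fertiliser to mask the product's nutrients.
2. Fill pots equally, soak, drain and weigh. Oven dry samples to calculate water content.
3. Sow four seeds, thinning to two. Drench at two weeks, giving controls equal water.
4. From week three, water by weight every day or two to 80% of capacity, or 40 to 45% for drought.
5. Record tillers, SPAD and morning conductance weekly. Check the porometer today in case it needs desiccant or parts.
6. In week seven, borrow a small penetrometer to compare hardness in wet and dry pots. Then harvest, dry at 65 °C and weigh.

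Drought tolerance means a proportionally bigger benefit under drought. Even moderate drying can harden soil enough to stunt wheat, so the product could be helping with either hard soil or water shortage. This won't establish mechanism, so offer, if supported, "increased shoot growth under moderate soil drying in a glasshouse trial".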